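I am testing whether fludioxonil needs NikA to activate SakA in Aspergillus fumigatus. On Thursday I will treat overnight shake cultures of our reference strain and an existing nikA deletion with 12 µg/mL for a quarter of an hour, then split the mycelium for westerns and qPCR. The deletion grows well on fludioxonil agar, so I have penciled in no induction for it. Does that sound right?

The natural first move is one strong dose, with resistance taken to predict silence. However, roughly 0.1 µg/mL already inhibits wild-type growth by 90%. You are about a hundredfold higher, where fludioxonil can partly bypass NikA, so predict real but weaker induction.

Confirm that inhibitory concentration in your strain, then run vehicle and 1, 10 and 100 times it in both backgrounds. Expect the mutant to stay flat at the lower two doses. Judge dependence at the lowest doses clearly activating wild type. The boundary may move with medium, age and timing.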